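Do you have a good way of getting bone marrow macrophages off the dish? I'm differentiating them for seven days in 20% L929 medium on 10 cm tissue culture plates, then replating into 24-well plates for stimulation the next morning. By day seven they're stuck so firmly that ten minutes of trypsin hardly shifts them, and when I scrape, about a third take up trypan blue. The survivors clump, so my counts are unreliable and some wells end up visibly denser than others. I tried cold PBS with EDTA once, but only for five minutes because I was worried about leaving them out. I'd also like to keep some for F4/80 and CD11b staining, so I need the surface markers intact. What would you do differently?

Switch to non-treated bacteriological Petri dishes for the differentiation. Macrophages attach and mature well on them but release far more easily than from tissue culture plastic.

On day seven, rinse twice with PBS without calcium or magnesium, add 5 to 10 mL of cold PBS with 5 mM EDTA, and leave the dishes on ice or at 4°C for 15 to 20 minutes. They tolerate this well, and your five minutes was simply too short. Once they round up, pipette the liquid across the surface to wash them off. Collect into cold medium in a polypropylene tube and spin at 300 g for five minutes. EDTA preserves both F4/80 and CD11b.

For cells already on tissue culture plates, allow 20 to 30 minutes in cold EDTA, then ease off the remainder with a soft cell lifter. Accutase for 10 to 20 minutes at 37°C is a good fallback, but compare staining with EDTA-lifted cells first, since it can reduce F4/80.

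To get even wells, pass the cells through a 70 µm strainer before counting and prepare one suspension, remixing every few wells. Seed about 200,000 to 250,000 live cells in 0.5 mL per well, and leave the plate level at room temperature for 15 minutes before incubating. Keep your staining aliquot on ice, block with anti-CD16/32, and include a viability dye.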